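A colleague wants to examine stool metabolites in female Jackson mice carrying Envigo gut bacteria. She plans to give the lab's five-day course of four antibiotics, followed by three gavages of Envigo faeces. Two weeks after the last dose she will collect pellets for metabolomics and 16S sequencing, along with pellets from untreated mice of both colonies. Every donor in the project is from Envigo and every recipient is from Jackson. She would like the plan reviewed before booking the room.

The plan is sound, and gavage suits it.

Transfers of this kind run into trouble in a few circumstances. One is starting an experiment within days of dosing, while the community is incomplete. Another is using stool to speak for the small intestine, since the ileum of Jackson mice gavaged with Taconic material still differs from that of donors at two weeks. The most serious is an unfavourable direction. Jackson microbiota gavaged into antibiotic-treated Envigo mice barely establishes even over four weeks, and the recipients' own community comes back.

What settles this case is that all her transfers go from Envigo into Jackson. With her regimen, that community establishes within a week. The failing direction appears nowhere in the design, her collection leaves about a week to spare, and stool is itself the material she wants to study. Housing recipients with live donors to gain speed would solve no problem she has.

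She can proceed as written:

1. Give the Jackson recipients the four antibiotics for five days, at the lab's usual doses.
2. Give the three gavages of Envigo faeces on the usual schedule, recording the date of the last.
3. Two weeks later, collect pellets from the recipients and the untreated mice of both colonies.
4. Divide each collection between metabolomics and 16S sequencing, so that both describe the same animal on the same day.
5. Use the untreated mice to identify Envigo-specific and Jackson-specific sequence variants, and examine both sets in each recipient.

That last comparison supplies her evidence of transfer from samples she already meant to collect. A total bacterial count would add no such evidence, because numbers recover after antibiotics whether or not donor organisms settle.

I recommend approving the plan unchanged and booking the room.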